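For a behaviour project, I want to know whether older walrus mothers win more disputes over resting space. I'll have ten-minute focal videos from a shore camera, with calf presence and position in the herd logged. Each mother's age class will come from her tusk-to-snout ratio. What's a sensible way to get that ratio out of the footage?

Notice that your ruler is attached to something that changes posture. On screen, an object has its full length only when it lies across the view, and every other pose subtracts some. If posture goes with behaviour, the error can follow the very thing you're studying.

Walruses raise their tusks to threaten. A mother measured while pointing them partly toward the camera will look younger than she is, which could hide an advantage of age.

Even a calm, handsome still often shortens the tusk, enough that roughly a third of fine age assignments can change on another frame. For every mother, go through at least 80 seconds or so of footage, comparing poses, and measure where the tusk is closest to perpendicular to the sightline. Divide by snout width for frontal views or depth for side views. If she offers just one usable frame, give her only a broad class, and mark it as possibly too young.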